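Reading quickly, I'd have taken a cell extract's chemically capped cysteine for its free cysteine. But the capping reagent, by using up the free form, draws more out of a reversible complex with pyruvate. Both end up in one peak, and a real shortage of free cysteine can disappear.

I'd also have taken pelleted Gag, a shell-forming protein, as proof of non-infectious virus-like particles. A defective version can give a strong band without recognisable shells, probably by sedimenting on shed membrane. In each case, something extra is booked under the target's name.

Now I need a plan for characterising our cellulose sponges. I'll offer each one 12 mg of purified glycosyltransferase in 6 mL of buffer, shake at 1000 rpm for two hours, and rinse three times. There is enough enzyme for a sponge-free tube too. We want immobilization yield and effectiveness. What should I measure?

The easy choice, activity before minus activity after, is another pooled figure, and it will overstate binding by whatever else it contains. Bound enzyme corresponds to free cysteine or true particles, and enzyme inactivated in the buffer to the extra material. I could report about twice the real yield and half the real effectiveness. The cysteine case is the closer one, since the procedure itself generates the surplus. However, that analyst can omit the reagent, whereas I can hardly omit the sponge.

A shaken sponge can inactivate enzyme that remains dissolved, however stable the sponge-free tube is. That enzyme is still protein, though, so a protein assay will correctly count it as unbound. I'll measure the starting milligrams and those in the supernatant and all three rinses, using sponge-shaken buffer as the blank and watching for precipitate. The fraction missing is my yield. Then I'll assay the sponge, work out its units per bound milligram, and divide by the starting units per milligram for effectiveness.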